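How often does "no response" just mean that the test stopped too soon? I've been reading about rats whose chins, while they feed, often need more force to provoke withdrawal than a paw-testing filament set supplies. With that set, quite different thresholds all disappear off the scale.

Likewise, a dose of PR-957 just sufficient to block one kind of proteasome leaves another partly active, though both contain its target subunit. A neighbouring subunit may be responsible. Each time, the more responsive subject has set the test's strength.

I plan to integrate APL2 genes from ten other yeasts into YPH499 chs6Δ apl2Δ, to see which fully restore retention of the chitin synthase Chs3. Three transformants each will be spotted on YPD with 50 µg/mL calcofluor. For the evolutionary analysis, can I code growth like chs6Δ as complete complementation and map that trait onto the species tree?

My coding treats the lack of a response as a true zero, using a test suited to large responses. Small ones would fall into the same bin. A gene that works imperfectly might let a little chitin return, leaving its strain, like the rat's chin or the stubborn proteasome, under-challenged. I could therefore overstate conservation across the tree.

Pushing harder is unsafe here, because YPD with 100 µg/mL can inhibit trafficking mutants whose chitin hasn't risen. Before coding anything, I'll use synthetic complete agar with 50 µg/mL, buffered against precipitation with 70 mM potassium phosphate, pH 7.0. It reveals modest restoration, probably by increasing chitin production. I'll include dye-free plates and chs6Δ apl6Δ, which should show partial sensitivity. I'll also add a "partial" category, and measure chitin before calling any of these genes fully complementing.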